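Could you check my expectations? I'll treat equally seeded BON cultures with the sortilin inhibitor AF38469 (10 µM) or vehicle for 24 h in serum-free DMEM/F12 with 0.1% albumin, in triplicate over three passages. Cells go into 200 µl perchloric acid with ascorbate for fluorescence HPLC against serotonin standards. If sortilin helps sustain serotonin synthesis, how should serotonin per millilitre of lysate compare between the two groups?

Let's write serotonin per millilitre as cell number times serotonin per cell, divided by our fixed 200 µl. Equal seeding and equal extraction volumes make this a fair comparison, provided the cell numbers stay similar.

Could the inhibitor lower the reading simply by killing cells or slowing their growth? BON cells take roughly a day and a half or more to double with serum, and grow more slowly without it. If controls gained roughly 20 to 30% over our 24 hours, even complete arrest would lower the reading by only about a fifth, and partial slowing by much less. A large fall would require substantial death or detachment, which we have no particular reason to expect from 10 µM AF38469 over one day. Protein measured in the redissolved acid pellet would readily confirm that.

We should also ask whether existing stores could hide reduced synthesis. They will soften the effect, but BON cells continually release and metabolise serotonin, so a day should allow a difference to develop. The medium supplies tryptophan and has no serum serotonin to refill the cells, while the acid and ascorbate preserve what we extract.

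If sortilin helps sustain synthesis, we should therefore see less serotonin per millilitre in the AF38469 lysates than in the vehicle lysates. We expect a partial reduction, with its size depending on sortilin's contribution and how quickly the stores turn over.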